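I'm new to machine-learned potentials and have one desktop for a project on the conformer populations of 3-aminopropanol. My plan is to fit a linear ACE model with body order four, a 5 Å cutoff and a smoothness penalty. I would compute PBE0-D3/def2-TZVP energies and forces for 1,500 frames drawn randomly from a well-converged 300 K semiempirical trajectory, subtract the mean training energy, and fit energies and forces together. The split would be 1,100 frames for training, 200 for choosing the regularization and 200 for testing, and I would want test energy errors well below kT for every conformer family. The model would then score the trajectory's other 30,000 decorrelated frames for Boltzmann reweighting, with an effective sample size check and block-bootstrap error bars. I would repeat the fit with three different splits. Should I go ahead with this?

Your populations will be right if the trajectory visits the relevant conformers, the model scores them accurately, and enough frames retain weight afterwards. The first condition is the hardest to verify, because reweighting cannot recover a basin that was never sampled. A semiempirical method could misjudge the internal OH···N hydrogen bond, but with so few torsions and a well-converged run, I would expect it to misweight important families rather than omit them.

The 5 Å cutoff might look short, since the terminal hydrogens of extended conformers lie farther apart. However, the central carbon sees essentially the whole molecule, and hydrogen-bonded contacts fall well inside the cutoff. Any remaining long-range error should appear in your per-family tests. Subtracting the mean energy is harmless because every frame has the same composition, so the offset cancels from the normalized weights.

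Nor is data shortage likely to hurt. Your 1,100 training frames supply about 46,000 force components alongside the energies, which should be ample for a regularized linear fit of modest size. Rare families will have few test frames, but one that gains substantial weight from sparse sampling should also show wide error bars. Decorrelated frames make leakage between splits unlikely, and because you only score frames from the same trajectory, the model never has to drive stable dynamics.

The largest remaining risk is poor overlap. The weights depend on the difference between ACE and semiempirical energies, and small disagreements in bond lengths and angles can concentrate them on a few frames even with a perfect fit. I cannot predict how severe that will be, but your effective sample size check measures it directly, while the bootstrap and repeated splits address sampling and fitting variability.

Go ahead as planned. It suits a desktop and should give defensible PBE0-D3 populations for the isolated molecule with classical nuclei.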